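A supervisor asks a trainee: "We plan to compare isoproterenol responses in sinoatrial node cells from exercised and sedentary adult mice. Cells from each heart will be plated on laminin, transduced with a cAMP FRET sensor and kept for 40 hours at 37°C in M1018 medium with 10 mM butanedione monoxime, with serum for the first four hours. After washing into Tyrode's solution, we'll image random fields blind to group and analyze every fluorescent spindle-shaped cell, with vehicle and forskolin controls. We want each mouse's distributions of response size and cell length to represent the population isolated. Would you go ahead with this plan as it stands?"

Let's start with what gets a cell into our dataset. It has to attach, survive 40 hours, express the sensor and still be spindle-shaped. Only then do we record its length and a FRET change reflecting cAMP.

The FRET measurement itself is reasonably protected. Vehicle reveals drift and bleaching, while forskolin shows whether a cell with little isoproterenol response has a working sensor. Butanedione monoxime has effects beyond myosin, but both groups receive it, and washing should remove most of its acute action. Random fields and blinding keep us from choosing attractive cells.

Those safeguards, however, all apply to the cells that remain. Adult sinoatrial myocytes are fragile, and over two days in largely serum-free culture some will detach, die, shorten or round up. Suppressing contraction helps, but we cannot assume that it preserves every type equally. Freshly isolated node cells also include elongated and spider-shaped forms, which our shape rule may exclude from the outset.

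Suppose we find few long, strongly responding cells in sedentary mice. They might have been rare in the node, or they might have rounded up, shortened or failed to express the sensor. Our final images would look the same. If exercise changes cell size or tolerance of culture, this filtering could create a group difference or erase one. Even identical filtering in both groups would undermine our stated aim of representing each isolated population, and analyzing every eligible cell cannot recover those already lost.

We don't know how selective the losses are, but the risk of unrepresentative distributions is substantial enough that we should not proceed unchanged. We should first follow cells from both groups on gridded dishes from plating to 40 hours, relating initial length and shape to retention, final shape and fluorescence. High, even retention with stable morphology would support the plan. Otherwise, we should limit our claims to the surviving, transduced spindle cells.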